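The chelator TPEN is meant to tell you whether a process needs zinc, by taking the zinc away. But it removes copper too, so an effect of losing copper can be attributed to zinc. You have to examine copper separately. A reagent's advertised job does not limit what it does.

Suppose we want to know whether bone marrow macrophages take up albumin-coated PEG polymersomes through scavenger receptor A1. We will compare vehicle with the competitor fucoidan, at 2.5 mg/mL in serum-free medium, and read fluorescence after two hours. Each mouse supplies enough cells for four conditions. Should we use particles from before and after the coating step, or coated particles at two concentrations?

Again one reagent is being trusted to remove one contribution, and whatever else it alters will be charged to that target. The receptor is our zinc, and other uptake is our possible copper. Here, though, the error may run toward missing the target. In serum-free RAW 264.7 macrophages, saturating fucoidan increases bare polymersome uptake across surface chemistries, for unknown reasons. In primary cells, that is only a suspicion.

Choose the first design, which checks it. We have no selective drug for an unexplained enhancement, so bare particles must be our reference. Give each preparation fucoidan or vehicle, subtract cell-only background, and compare the two treatment ratios within each mouse. If bare uptake rises, unchanged coated uptake may conceal blockade, and you should follow up with a blocking antibody.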